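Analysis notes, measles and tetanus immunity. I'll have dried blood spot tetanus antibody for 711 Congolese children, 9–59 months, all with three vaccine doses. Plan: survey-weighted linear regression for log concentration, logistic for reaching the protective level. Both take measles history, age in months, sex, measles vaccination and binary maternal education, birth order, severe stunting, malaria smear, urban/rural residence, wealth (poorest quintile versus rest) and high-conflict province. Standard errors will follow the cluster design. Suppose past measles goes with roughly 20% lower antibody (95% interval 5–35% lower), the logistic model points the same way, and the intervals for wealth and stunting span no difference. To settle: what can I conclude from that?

Wealth, education, stunting and residence overlap, so their coefficients could be hard to separate. However, doubling a standard error requires the other predictors to explain 75% of that variable's variance, which is unlikely for these binary indicators. Correlation among those covariates also does little to the measles estimate unless they strongly predict measles history, and any lost precision is already included in its interval.

Bias deserves separate thought. Older children have had more time both to catch measles and to lose antibody, but age is adjusted for, and all received three doses. If measles history is recalled, errors unrelated to antibody level would tend to weaken the association rather than create it.

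The supported conclusion is that, among these vaccinated children, past measles is associated with a roughly 20% lower adjusted geometric mean tetanus antibody concentration, with 5–35% lower compatible with the data. This fits measles-induced loss of immune memory, although an observational comparison cannot establish causation. The logistic result is consistent, but reuses the same measurements and demonstrates lower odds of protection only if its own interval supports that. Wealth and stunting show no clear independent association, which does not establish that they have no effect.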